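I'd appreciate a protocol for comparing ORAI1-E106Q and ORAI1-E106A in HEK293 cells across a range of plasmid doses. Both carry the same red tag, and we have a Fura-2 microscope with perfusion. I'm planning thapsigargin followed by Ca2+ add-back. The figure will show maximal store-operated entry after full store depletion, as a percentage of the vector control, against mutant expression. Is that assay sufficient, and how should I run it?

Your assay is the right one. These mutants cause trouble when a flat add-back is taken to mean complete block during agonist-evoked oscillations. HEK293 cells can keep oscillating with either construct, whereas E106Q largely stops oscillations in HSG salivary cells. Such claims need rundown matching a 5 µM Gd3+ or ORAI triple-knockout control in the oscillation recording. Your figure concerns maximal entry after full depletion, which is exactly what the add-back reports.

1. Transfect each dose series, topping up with empty vector so that total DNA is constant. Include a tag-only control on every experimental day.
2. Load all coverslips with Fura-2 in the same way and allow time for de-esterification. Image the red tag at fixed settings to estimate expression in each cell.
3. Record a background-corrected 340/380 baseline in Ca2+-free buffer.
4. Add 2 µM thapsigargin and let the release transient return towards baseline, usually in about ten minutes. Keep this interval the same throughout, because equal, full depletion is what makes the groups comparable.
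5. Restore 2 mM Ca2+ at a constant perfusion rate and record through the peak.
6. For each cell, measure the initial slope and the peak rise above the ratio just before re-addition.
7. Calculate the percentage response as 100 times the mutant cell's rise divided by the mean rise of that day's control cells. Treat the slopes likewise.
8. Plot these values against tag intensity, and repeat with independent transfections, using those as your replicates. Include low plasmid doses so that part of each curve lies in the measurable range, and mark flat responses as below detection.

You don't need a carbachol series for this question. Run the add-back as planned, and compare the two mutants over the range where the signal is measurable.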